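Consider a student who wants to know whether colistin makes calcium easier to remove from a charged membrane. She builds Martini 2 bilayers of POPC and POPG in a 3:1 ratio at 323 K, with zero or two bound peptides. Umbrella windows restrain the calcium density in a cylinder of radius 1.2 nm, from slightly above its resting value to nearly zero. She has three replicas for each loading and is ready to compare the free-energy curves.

Build the profiles in the standard way and compare them directly. Discard the equilibration period, confirm that neighboring histograms overlap, and combine the windows with the weighted histogram analysis method. Check that early and late blocks give the same curve. Near each minimum, fit F = k(ξ − ξ₀)² + c, where ξ is the calcium count divided by the cylinder's cross-sectional area, ξ₀ is its preferred value and c is an offset. If colistin lowers k by more than the uncertainty across replicas, it makes calcium easier to displace in this model.

A similar calculation needs more care when the membrane is made of lipopolysaccharide (LPS). In Martini 2, drawing calcium out of an LPS patch can freeze its core sugars together with the ions and water among them, and colistin brings this on at milder depletion. Each window must then be screened with density maps and phosphate fluctuations. This student's bilayers contain only phospholipids, well above their melting temperatures. They have no sugar layer to lock up, so the ordinary checks are appropriate.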